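Catalase stirred into honey destroys peroxide, and the antibacterial activity lost is customarily credited to that compound. However, catalase also weakens inhibition by methylglyoxal, another ingredient, possibly by binding it. The subtraction can therefore make peroxide look more important than it is.

In neuronal dendrites, blocking N-type calcium channels can raise calcium entry. These channels activate potassium channels that end the voltage spike, so the spike broadens and other routes admit more. In both cases, the difference made by a blocker includes a second process, which can inflate or conceal the first.

Consider a worked case.

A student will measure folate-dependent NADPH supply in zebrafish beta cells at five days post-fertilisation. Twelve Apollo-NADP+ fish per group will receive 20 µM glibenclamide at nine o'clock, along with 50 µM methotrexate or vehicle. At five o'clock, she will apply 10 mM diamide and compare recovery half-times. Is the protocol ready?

This is another subtraction resting on one blocker. Methotrexate inhibits folate cycling, but over hours may also inhibit NAD kinase, preventing stress from enlarging the NADP+ pool. Losing supply leaves more NADP+ oxidised, whereas losing synthesis would leave less. As in the dendrite, the effects would oppose each other. Co-treatment does erase the deficit, so she would underestimate folate's role.

Two changes are needed. First, glibenclamide should still start at nine, but methotrexate should wait until four, with fish staggered to preserve both intervals. Second, she must measure the plateau, because even this late dose leaves half-time detectably unchanged from vehicle. After five minutes each of baseline and diamide, and ten of washout, she should calculate anisotropy at twenty minutes minus anisotropy at five. The folate contribution appears as a more negative shift than in controls.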